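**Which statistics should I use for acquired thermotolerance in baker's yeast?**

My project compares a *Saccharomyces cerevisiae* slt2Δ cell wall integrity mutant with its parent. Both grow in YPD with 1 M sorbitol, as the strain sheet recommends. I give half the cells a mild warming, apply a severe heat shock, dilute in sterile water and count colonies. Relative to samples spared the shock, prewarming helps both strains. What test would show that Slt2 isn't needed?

**Best answer**

No statistical test can settle this until you know what the water does. Moving a cell wall mutant from 1 M sorbitol into water is a large osmotic drop, which may kill cells that survived the heat.

Call the fraction that survives dilution d. You are measuring true heat survival × d(shocked)/d(unshocked). Heat injury and prewarming could each change fragility, so the two fractions need not cancel. Even a very reproducible benefit might reflect better tolerance of water.

Take both strains through all four combinations of prewarming and shock. Dilute each into water, 1 M sorbitol and your supplemented growth medium. Wait 20 minutes, or your longest bench delay, then plate on sorbitol-supplemented agar. Express each count relative to the medium count.

If water causes losses, redo the experiment with a diluent that preserves recovery, using it for both strains and all washes. Choose a heat exposure for each strain that leaves room for survival to move either way. I can't predict the size or direction of any bias in your strain, but this check will reveal it.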